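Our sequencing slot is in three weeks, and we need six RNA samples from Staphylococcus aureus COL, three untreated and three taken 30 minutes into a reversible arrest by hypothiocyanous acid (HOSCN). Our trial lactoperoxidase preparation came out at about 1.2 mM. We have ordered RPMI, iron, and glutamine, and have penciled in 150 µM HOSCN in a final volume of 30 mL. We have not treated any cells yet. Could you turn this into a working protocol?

The change that matters most is to grow the cells in LB. RPMI's low reduced-thiol content makes it look like the best way to preserve a dilute oxidant, but COL keeps growing there even at 250 µM. In LB, you can anticipate a reversible arrest lasting from about an hour at 135 µM to about two at 250 µM. Your present plan would probably sample cells that had never stopped.

Begin the pilot by generating fresh HOSCN and filtering away the lactoperoxidase. Determine its strength from the bleaching of 2-nitro-5-thiobenzoate, using molarity = ΔA412 × dilution factor / (2 × 14,150) for a 1 cm light path.

Have three independent LB cultures ready at OD540 0.5, and use that density on every occasion because detoxification depends on cell number. Distribute each among five flasks for final doses of 0, 95, 135, 175, and 250 µM. With a 1.2 mM stock, put 23.75 mL of culture in each flask and add 0, 2.38, 3.38, 4.38, or 6.25 mL of stock, with buffer to reach 30 mL. Unequal additions this large could look like inhibition.

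Track OD over four hours to see both arrest and recovery. Choose a dose whose arrest comfortably covers your 30-minute harvest, which will probably be near 175 µM.

For the real samples, plate cells before treatment and at harvest to make sure that viability has not declined. Before submitting RNA, confirm induction of *merA*, which encodes the HOSCN reductase. Look for something like 30-fold by Northern blot, equivalent to around 100-fold in the sequencing data.

Should your question require RPMI, first challenge both media with 250 µM from a single preparation. Arrest in just LB points to the medium, and failure in both points toward the stock. This check is worthwhile because the difference rests on limited growth data and has no established cause. Continued growth in RPMI would not prove that gene expression was unchanged.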